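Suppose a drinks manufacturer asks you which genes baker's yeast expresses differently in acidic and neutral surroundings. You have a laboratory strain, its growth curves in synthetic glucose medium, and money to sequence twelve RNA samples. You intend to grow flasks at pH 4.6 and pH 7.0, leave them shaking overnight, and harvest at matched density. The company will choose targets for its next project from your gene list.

That list depends on what happens in the flasks. Cells consuming ammonium acidify their medium, so your neutral sample may be acidic by harvest. Buffer it hard and you risk sequencing a response to the buffer, because just 35 mM or so of citrate-phosphate greatly prolongs lag at pH 7. Use urea alone and pH climbs while growth can suffer.

So set the two nitrogen sources against each other. Write this down: 2.5 g/L ammonium sulfate plus 2.5 g/L urea. That preserves growth and removes much of the drift.

Add 20 g/L glucose, your supplements and 1.7 g/L nitrogen base without ammonium sulfate or amino acids. Now a little buffer will do. Use 9.4 mM disodium phosphate with 5.3 mM citric acid for the acidic flasks, and 16.5 with 1.8 mM for the neutral ones. Adjust the pH and filter, because heat destroys urea.

Expect a fall of up to half a unit. Few strains have been checked, so before paying for sequencing, compare growth with unbuffered medium and measure starting, midpoint and harvest pH.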